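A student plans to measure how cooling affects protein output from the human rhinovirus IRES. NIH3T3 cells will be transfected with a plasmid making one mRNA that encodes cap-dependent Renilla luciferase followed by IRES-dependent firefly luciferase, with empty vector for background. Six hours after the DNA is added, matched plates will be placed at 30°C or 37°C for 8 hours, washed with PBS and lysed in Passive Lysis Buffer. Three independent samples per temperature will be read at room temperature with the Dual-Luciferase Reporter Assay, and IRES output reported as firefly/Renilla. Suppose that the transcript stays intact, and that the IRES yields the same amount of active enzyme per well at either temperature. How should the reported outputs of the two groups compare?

The 30°C group should report a higher firefly/Renilla ratio, even though its IRES has produced no more enzyme.

Firefly activity is the same in both groups, so the comparison depends entirely on Renilla. Renilla would be a fair reference if temperature left it unchanged, but it is made by cap-dependent translation, which slows on cooling. Could enough accumulate before the shift to make this negligible? That is unlikely. Much of the first six hours goes on DNA uptake, nuclear entry and the start of transcription, so most of the reporter is made during the eight hours when the plates are at different temperatures.

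As a rough illustration, if Renilla at 30°C reached half to two-thirds of its 37°C level, the ratio would rise 1.5- to 2-fold. Slower loss of Renilla in the cooler cells could offset some of this, so the exact size is uncertain. Having both reporters on one intact mRNA corrects for transfection efficiency and transcript abundance, but not for a change in translation of the reference. Reading at room temperature likewise equalises the assay conditions without undoing differences in the amount of enzyme made.

The student should report background-subtracted firefly and Renilla separately alongside the ratio, ideally with reporter mRNA measured in parallel wells. Unchanged firefly with lower Renilla would mean that IRES output is maintained during cooling, whereas the ratio alone would wrongly suggest that it increases.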